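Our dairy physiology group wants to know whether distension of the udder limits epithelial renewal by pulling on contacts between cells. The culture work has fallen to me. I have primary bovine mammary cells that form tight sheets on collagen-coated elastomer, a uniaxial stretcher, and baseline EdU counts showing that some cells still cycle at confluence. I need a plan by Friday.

Most people would stretch half the chambers and compare EdU counts with the rest. I could get a flat result that way despite real junctional inhibition, because the collagen transmits load to matrix contacts and can activate growth-promoting focal adhesion kinase (FAK). Sparse adhesion staining would not exclude this.

My stretched and resting pairs will therefore receive vehicle, PF-573228 alone, or PF-573228 with either control or bovine α-catenin knockdown. The drug goes in two hours early and stays. I will begin at 10 µM and settle on the minimum that stops stretch from raising basal phospho-FAK while leaving attached, dividing cells.

After six hours at 20% extension, I will add 10 µM EdU for two more without releasing the membranes. For at least four independent preparations, I will divide each stretched labeled fraction by its resting match and compare the logarithms. Suppression uncovered by the drug and lost with α-catenin depletion would implicate junctions.

Support comes from limited carcinoma work, and other groups' findings conflict. Cow cells might even respond oppositely, so I will confirm with a second FAK inhibitor.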